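Three minutes in dilute peroxide can link two cysteines engineered into an ion channel and reduce its current. But peroxide can also inhibit the channel through a lone cysteine, possibly by oxidising it irreversibly. Comparison with the unmodified channel then exaggerates what the link does.

In DNA research, the nuclease inhibitor mirin restores reversed replication forks, structures formed when copying backs up. This is read as proof that the nuclease was destroying them. However, mirin also suppresses gaps left by a competing restart pathway, and possibly steers more forks into reversal.

In both cases, one subtraction can hide two effects.

**Exercise**

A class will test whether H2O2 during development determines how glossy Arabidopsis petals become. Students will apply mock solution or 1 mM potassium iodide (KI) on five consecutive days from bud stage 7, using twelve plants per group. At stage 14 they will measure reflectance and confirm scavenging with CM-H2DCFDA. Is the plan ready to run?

**Solution**

The design equates the effect of a reagent with the role of its target. Wherever that target is coupled to another process, changes in the second are silently added to the first's account. KI occupies the position of the linking reagent or mirin, and superoxide, the precursor of H2O2, is the unwatched neighbour. Should it push gloss the same way as peroxide loss, the class will overestimate the role of H2O2. Should it push against it, they may miss that role.

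Days of KI treatment can leave mature petals with more superoxide signal even as H2O2 falls. The reason is unknown and not every lab sees this, so the plan needs a measurement added.

Stain sibling petals in 40 µM dihydroethidium for 30 minutes, exciting at 514 nm. Anticipate brighter KI petals and choose the gain on them. Include a group given the superoxide scavenger n-propyl gallate at 5 mM, which should be dimmer than mock. If KI raises the signal, students should report any gloss change as a response to a treatment that alters both species.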